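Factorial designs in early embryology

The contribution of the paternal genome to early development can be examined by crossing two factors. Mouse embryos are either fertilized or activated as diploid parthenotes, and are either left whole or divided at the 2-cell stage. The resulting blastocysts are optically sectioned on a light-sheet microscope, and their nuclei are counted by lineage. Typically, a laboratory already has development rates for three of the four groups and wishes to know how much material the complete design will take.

Counts in such a design come only from embryos that develop in the chosen medium, and the two factors can interact in their demands on it. KSOM(aa) may sustain three groups yet largely fail the fourth, the divided parthenotes. Their yield cannot be inferred from the others, and a culture problem could be misread as a need for the paternal genome. Survival immediately after division does not reveal the problem.

The medium is therefore selected on the fourth group. Start with the commercial single-step human IVF medium SAGE 1-Step, and compare it with at least one other, such as CSC or GM501. Distribute shared activation batches so that each medium receives some 25 divided parthenotes, with whole parthenotes and divided fertilized embryos as controls. Failure confined to divided parthenotes calls for a different medium before any retraining of the operator.

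Divide embryos within five hours of their first cleavage. Place every blastomere in its own round-bottomed well of a 96-well plate, in 75 µL without oil. Incubate for 72 hours at 37°C with 6% CO₂ in air, leaving the medium unchanged. Classify pairs as producing two, one or no blastocysts, and adopt a successful medium for all four groups.

To obtain N pairs, allow N/(a × s × q × r) oocytes. The terms are the proportion forming diploid 2-cell embryos (a), pair survival after division (s), the proportion of pairs forming two blastocysts (q), and pair recovery through mounting and imaging (r). Enter q at its lower confidence bound.

Score epiblast by NANOG, primitive endoderm by SOX17 and trophectoderm by CDX2, and express each as the larger sister count over the smaller. Values of roughly two for epiblast and one for trophectoderm are compatible with good culture. Because sparse counts inflate ratios, use random binomial partitioning as the reference and tabulate zeros separately.

Evidence for the failure is confined to one laboratory using B6C3F1 oocytes, homemade KSOM(aa) and atmospheric oxygen. Its cause is unknown, and commercial KSOM(aa), low oxygen, microdrops and other strains must be checked by local pilot.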